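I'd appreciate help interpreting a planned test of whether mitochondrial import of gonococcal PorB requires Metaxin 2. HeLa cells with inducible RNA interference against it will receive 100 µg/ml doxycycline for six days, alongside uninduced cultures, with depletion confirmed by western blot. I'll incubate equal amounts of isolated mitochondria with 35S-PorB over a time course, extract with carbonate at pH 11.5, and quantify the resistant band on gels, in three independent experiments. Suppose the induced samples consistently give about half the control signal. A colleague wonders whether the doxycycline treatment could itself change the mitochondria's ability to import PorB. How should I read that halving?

The induced cultures differ from the controls in two ways: they lack Metaxin 2, and they have spent six days in doxycycline. Besides switching on the hairpin, doxycycline inhibits mitochondrial ribosomes and chelates divalent cations. Induction usually needs roughly 0.1 to 1 µg/ml, so 100 µg/ml is about a hundredfold higher or more, and well within the range that suppresses mitochondrial translation. Six days should deplete respiratory complexes, slow growth and probably kill some cells.

Passage through the outer membrane does not itself require a membrane potential, which offers some protection. However, prolonged stress can alter the import machinery, organelle fragility and the purity of crude preparations, so equal protein need not mean equal numbers of competent mitochondria. A twofold effect is quite plausible, and the Metaxin 2 blot would not reveal it.

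Carbonate also does more than select integrated protein, since aggregated PorB can pellet too. A similar background in both samples would shrink a difference, however, so it is an unlikely source of the halving.

The result therefore shows that the treatment reduces carbonate-resistant PorB, but it cannot be assigned to Metaxin 2, and the colleague's concern is justified. The concentration should be checked for a units error and titrated to the lowest effective dose, probably 1 µg/ml or less. A non-targeting hairpin line should be tested with and without the same dose, alongside a matrix precursor to assess general import. A PorB defect confined to depleted cells, sparing matrix import and ideally rescued by RNAi-resistant Metaxin 2, would support a contribution from Metaxin 2.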